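Can something present in every tube still spoil a comparison? In mildly acidic broth, concentrated phosphate buffer can leave a gut bacterium unharmed by itself, yet greatly strengthen its inhibition by organic acids, possibly through ionic strength. The general point is that a plentiful supporting ingredient can shape a result while the routine control reveals nothing.

**Exercise**

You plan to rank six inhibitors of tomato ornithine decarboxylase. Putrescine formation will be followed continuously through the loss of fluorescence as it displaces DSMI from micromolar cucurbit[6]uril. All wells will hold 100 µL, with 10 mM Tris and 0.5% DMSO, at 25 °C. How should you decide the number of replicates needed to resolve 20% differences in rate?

**Solution**

Replication depends on signal relative to noise, so first ask whether anything in vast excess could shrink the signal, as even weak binders can. DMSO, at 70 mM, corresponds to the phosphate, except that it acts on the reporter and needs no partner. It competes with DSMI for the host, halving fluorescence near 0.056% and leaving about a tenth here. With unchanged reading noise, you would need roughly a hundred times as many wells, and triplicates could make different inhibitors look alike.

Matched vehicle cannot recover that range. First bring DMSO to about 0.005% or less at detection, using aqueous stocks, or diluting reporter-free reactions a hundredfold after confirming that the product stays detectable. Then run a pilot in that format, and calculate replicates from its scatter.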